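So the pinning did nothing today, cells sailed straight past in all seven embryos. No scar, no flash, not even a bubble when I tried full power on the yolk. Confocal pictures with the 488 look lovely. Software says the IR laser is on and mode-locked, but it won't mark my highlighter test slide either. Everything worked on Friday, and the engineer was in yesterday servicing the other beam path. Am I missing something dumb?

The IR almost certainly isn't reaching the sample, probably because a shutter or mirror was left in its service position. Mode-locking only tells you the laser is running.

- Ask the engineer what was moved, blocked or left interlocked.
- Reload Friday's configuration and check the IR shutter, beam routing, dichroic, wavelength and power modulator, including whether its driver is on.
- Put a power meter at the objective, starting low. Little or no power means a blocked, diverted or badly misaligned beam. Normal power points to IR focus or pulse compression, so try marking the slide at several depths.

Leave covers and alignment to the engineer or facility staff, since the invisible beam can blind. Turn the power back down, and get a mark on the slide before mounting more embryos.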